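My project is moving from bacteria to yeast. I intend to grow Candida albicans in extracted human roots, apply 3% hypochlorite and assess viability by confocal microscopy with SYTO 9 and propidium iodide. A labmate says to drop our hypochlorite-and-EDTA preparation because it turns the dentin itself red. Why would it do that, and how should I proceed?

Your labmate is right that human root dentin prepared that way fluoresces red after staining with nothing growing in it. Switching to yeast leaves that background in place, ready to be miscounted as dead cells.

The cause is unsettled. Hypochlorite dissolves organic material and EDTA chelates calcium, so together they may leave a porous matrix that holds dye. Alternatively, the treated tissue might autofluoresce, or expose its own nucleic acids to propidium iodide.

The plan is the same under all three explanations. Use saline as you file, then sonically activated 17% EDTA, then ultrapure water. Since your test irrigant also brings background, image yeast-free roots with and without it, both unstained and stained, at one set of settings. Added red in unstained roots suggests autofluorescence, while red that needs the stain suggests dye binding.

Expect the stained hypochlorite controls to be redder. Try using their signal to exclude dentin from your yeast images, then score the cells you can distinguish and plate for surviving yeast wherever you cannot.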